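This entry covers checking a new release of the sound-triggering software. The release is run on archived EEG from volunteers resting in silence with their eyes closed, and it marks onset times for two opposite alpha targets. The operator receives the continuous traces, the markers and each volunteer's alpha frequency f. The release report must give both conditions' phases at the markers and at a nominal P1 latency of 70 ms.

1. Establish whether sounds were delivered. When they were, zero-phase filtering can make correctly targeted, opposite conditions nearly coincide at P1, probably through backward leakage of evoked activity. These archives contain no stimuli, so the usual procedure applies.
2. Band-pass the whole recording from 0.75f to 1.25f in both directions, because this cancels filter delay.
3. Take Hilbert angles at each marker and 70 ms later, avoiding recording edges, where estimates distort.
4. Report each condition's circular means, because angles wrap around. Expect roughly opposite values at both times.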